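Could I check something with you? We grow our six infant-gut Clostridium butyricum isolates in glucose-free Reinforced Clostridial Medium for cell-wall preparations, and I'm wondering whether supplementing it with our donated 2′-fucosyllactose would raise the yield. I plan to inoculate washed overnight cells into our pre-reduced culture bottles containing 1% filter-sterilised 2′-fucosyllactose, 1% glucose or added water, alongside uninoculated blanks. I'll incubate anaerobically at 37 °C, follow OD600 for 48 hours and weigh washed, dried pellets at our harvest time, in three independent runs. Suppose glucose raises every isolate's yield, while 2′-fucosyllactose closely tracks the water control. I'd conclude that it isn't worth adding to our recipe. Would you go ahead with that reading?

If 2′-fucosyllactose tracks water, my first question is whether a real gain in biomass could have been hidden. Even without glucose, this medium supplies peptides, yeast extract and usually some starch, so the water control may grow appreciably. If that growth already reached a ceiling set by acidity or another nutrient, a usable sugar would look useless. However, glucose raises every isolate's yield in your scenario, which shows that there is room for improvement and that your measurements can detect it.

Next I consider what those measurements respond to. Optical density in C. butyricum can shift with sporulation, clumping and storage granules, but washed dry weight provides a separate check. Stored polysaccharide could account for some of the glucose gain, yet that would hardly conceal a benefit from 2′-fucosyllactose. Growth followed by lysis could erase a gain before weighing, although the time course should reveal it. The blanks cover medium turbidity, washing the inoculum limits sugar carryover, and filter sterilisation avoids heat damage to the supplement.

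Could the donated material mislead? Residual lactose would tend to produce a false benefit, which you would not have seen here. An inhibitory impurity would probably pull growth below the water control rather than match it throughout. The isolates might use the sugar after longer adaptation, or alongside gut organisms that release its fucose, but neither possibility would improve your pure cultures at your usual harvest time. Your conclusion concerns only that recipe, so it does not require proof that the sugar goes unconsumed.

I would go ahead with that reading as it stands. With glucose working and both readouts matching water, I am confident that the risk of missing a worthwhile yield gain in these six isolates is low.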